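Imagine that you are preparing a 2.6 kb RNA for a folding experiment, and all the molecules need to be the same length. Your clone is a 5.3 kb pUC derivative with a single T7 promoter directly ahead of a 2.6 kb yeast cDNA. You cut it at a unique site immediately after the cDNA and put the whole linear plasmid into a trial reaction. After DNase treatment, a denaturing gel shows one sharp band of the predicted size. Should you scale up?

Yes, scale up with the template you have. Digest the larger batch to completion, clean up the DNA, transcribe under the same conditions, and then treat with DNase and purify the RNA. Run a little on another denaturing gel before folding it.

When would I hesitate over a long transcript from this sort of plasmid? I would hesitate if some of its length came from reading through the backbone. The pUC replication origin can behave as a T7 terminator that nobody has marked on the map, and something like half the polymerases may stop there. In that case, you would add insert DNA or choose another template to keep the origin out of their path.

But follow our polymerase. It starts at the promoter, copies the cDNA and falls off the cut end. The origin is still on that DNA molecule, yet the enzyme never travels through it, and merely being present does no harm. Your gel agrees with the map, so there is no reason to reclone or remove the backbone.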